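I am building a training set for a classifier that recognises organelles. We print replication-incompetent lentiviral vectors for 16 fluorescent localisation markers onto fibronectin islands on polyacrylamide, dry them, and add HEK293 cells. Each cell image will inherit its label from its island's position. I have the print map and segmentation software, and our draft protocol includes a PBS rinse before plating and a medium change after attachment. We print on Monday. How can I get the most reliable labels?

Your labels are only correct if constructs remain at their printed positions, so remove the PBS rinse and the early medium change. Although they look like cleaning steps, both can increase mixing, perhaps by sweeping vector or weakly attached cells onto nearby islands. Left alone, the vector mostly transduces cells where it dried.

On Monday, print duplicates and vector-free islands, placing easily distinguished markers side by side. Hold the dishes on ice until seeding that day. Add cells gently to the unrinsed surface in complete medium, aiming for about 40% confluence. Give them 30 undisturbed minutes at room temperature, then carry them smoothly to the incubator in the medium they were plated in. The repellent gel will keep growth on the islands.

Image on Wednesday or Thursday. Before training, divide fluorescent cells by total cells on the vector-free islands as a guide to label noise, and inspect islands for their neighbours' patterns. This advice rests on thin evidence, so you could rinse a spare dish from Monday's batch and compare its blanks.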